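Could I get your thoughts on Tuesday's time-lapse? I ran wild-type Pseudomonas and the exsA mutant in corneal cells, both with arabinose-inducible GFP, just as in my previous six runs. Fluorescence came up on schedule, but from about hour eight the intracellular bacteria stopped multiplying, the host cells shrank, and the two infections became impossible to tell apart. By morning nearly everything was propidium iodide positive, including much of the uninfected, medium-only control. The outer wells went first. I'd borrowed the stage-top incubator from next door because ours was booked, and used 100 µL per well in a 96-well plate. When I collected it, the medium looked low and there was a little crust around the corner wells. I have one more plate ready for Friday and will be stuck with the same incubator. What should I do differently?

Your plate almost certainly dried out. Low medium, crust at the corners and outer wells dying first all point to evaporation, and the rising salt concentration would shrink the cells and stall the bacteria. Since the uninfected controls died too, Tuesday's run can't tell you anything reliable about the strains.

Ask your neighbors how their incubator is humidified, as an empty reservoir or dry gas bypassing the bubbler is the likeliest cause. Fill both with warm sterile water, check that the chamber seals around your plate, and set the gas flow to the recommended rate, since excess flow strips moisture. Let it equilibrate for an hour, and find out whether the reservoir lasts overnight.

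On Friday, use 200 µL per well, keeping the arabinose and antibiotic concentrations the same. Use the inner 60 wells if your seeding allows, and fill the outer and unused wells with sterile water or PBS. If you must use edge wells, spread the strains and controls evenly among them. Keep the lid on, or use an optically clear, gas-permeable seal designed to limit evaporation.

Before then, run a spare plate of medium overnight with exactly that setup, weighing it before and after and measuring the volume in a few inner and corner wells. Aim for less than about 5% loss from the wells you'll image. Check a well with a temperature probe too, because an unfamiliar unit may run hot, and look for phenol red turning purple, which would indicate too little CO2.

If it still loses too much, overlay the medium with embryo-grade mineral oil after your last addition, or shorten the movie to the period the test supports. Failing that, keep the plate in your regular incubator and image briefly every couple of hours. During the real run, check the reservoir and uninfected cells at around hours four and six, while there's still time to rescue the plate.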